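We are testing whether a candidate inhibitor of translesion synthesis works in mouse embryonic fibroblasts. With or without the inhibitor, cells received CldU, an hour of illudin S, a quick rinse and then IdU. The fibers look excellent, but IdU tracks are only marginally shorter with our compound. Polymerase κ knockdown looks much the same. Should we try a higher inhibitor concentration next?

Nearly normal tracks can arise when IdU is incorporated before illudin S has taken full effect. The drug needs activation, and replication in deficient cells goes on declining for hours after the rinse. Your knockdown's weak response points to timing, so fix that first.

Label with 25 µM CldU for 30 minutes before any treatment, wash, and give 50 ng/ml illudin S for one hour. Wash again and **wait three hours without illudin S or label**, keeping your inhibitor present in its assigned dishes. Then give 250 µM IdU for 30 minutes, wash with cold PBS and harvest.

The colors need not join, so measure them independently and calculate median IdU length divided by median CldU length. Identically timed vehicle samples should be near one. Include inhibitor alone to reveal any slowing it causes by itself.

This interval is not established for your mouse cells. Compare zero, one and three hours, and adopt the shortest that clearly separates knockdown from control. Much longer delays may add fork collapse.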